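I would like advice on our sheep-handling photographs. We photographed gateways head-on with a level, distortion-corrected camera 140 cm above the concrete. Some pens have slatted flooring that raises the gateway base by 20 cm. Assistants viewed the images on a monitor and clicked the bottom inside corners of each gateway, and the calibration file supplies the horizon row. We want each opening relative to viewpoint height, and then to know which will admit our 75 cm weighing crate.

Subtract the flooring height from the camera height, giving 140 cm for concrete pens and 120 cm for slatted ones. These are the correct viewpoint heights.

That subtraction becomes doubtful when people judge passability from how large a pictured opening looks, because their perceived eye level can depart from the vanishing point and rise with the floor. Your assistants only marked visible corners, and your horizon comes from calibration. Nobody's sense of eye level enters the measurement, so ordinary geometry applies.

For each photograph, take the horizontal pixel distance w between the corners and the vertical pixel distance h from their base to the horizon row. Camera distance affects both equally, so w/h is the opening's width relative to viewpoint height. Multiply by 140 or 120 cm, as appropriate, to get its physical width.

Compare that width with 75 cm plus the clearance needed to manoeuvre the crate. Check borderline gateways with a tape, especially where hinges or latches project into the opening.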